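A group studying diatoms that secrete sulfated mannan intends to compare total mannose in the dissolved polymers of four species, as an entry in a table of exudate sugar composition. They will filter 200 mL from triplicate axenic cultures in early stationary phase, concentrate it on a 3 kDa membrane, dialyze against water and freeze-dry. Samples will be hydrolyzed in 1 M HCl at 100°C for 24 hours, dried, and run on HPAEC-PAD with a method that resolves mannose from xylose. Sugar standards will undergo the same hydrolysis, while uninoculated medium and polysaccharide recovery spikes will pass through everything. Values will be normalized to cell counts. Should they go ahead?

Two hundred millilitres of stationary diatom culture might contain one to tens of milligrams of dissolved polymer per litre, giving at least a couple of hundred micrograms. Even if mannose were only one percent of that, there would be about ten nanomoles. Pulsed amperometry detects picomoles per injection, so material is unlikely to be limiting.

Salt is the much larger quantity, about seven grams if the medium is full-strength seawater. That would wreck the chromatography if it remained, but concentration followed by dialysis removes it by orders of magnitude. Mannans of tens of kilodaltons or more should stay behind a 3 kDa membrane. Small oligomers will escape, which is consistent with measuring the polymer fraction, and the spikes will reveal substantial losses to membranes and vessels.

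Could sulfation hide the mannose? Any residue still carrying sulfate would miss the free mannose peak, so the question is whether the esters outlast the hydrolysis. In molar acid at 100°C, sulfate esters and ordinary mannosidic bonds are cleaved on a scale of minutes to hours, well within the day allowed. A millilitre of acid also supplies a millimole of protons against micromoles of sugar residues, so the sample cannot exhaust it.

Is a day too harsh, then? Some liberated mannose will degrade, but standards given the same treatment approximately correct for that. They spend slightly longer as free sugar than the polymer residues do, a small mismatch when release is fast relative to the whole incubation. It should hardly matter for a composition table.

What else could contribute to the peak? Xylose is resolved, medium blanks expose reagent background, and axenic cultures exclude bacterial production or consumption. Mannose from other dissolved polymers properly belongs in the total. Early stationary harvest limits the contribution from lysis, and although cell size differs between species, amounts per cell remain a well-defined description of what has accumulated.

The likely errors are either controlled or small for the intended claim, so the group should go ahead as planned.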